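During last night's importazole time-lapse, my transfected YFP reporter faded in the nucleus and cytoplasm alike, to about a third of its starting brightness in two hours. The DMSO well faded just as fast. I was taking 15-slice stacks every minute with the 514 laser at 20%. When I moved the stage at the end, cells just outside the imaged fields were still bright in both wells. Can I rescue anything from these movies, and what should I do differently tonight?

This is photobleaching, and the early frames may be usable. Subtract background and plot each cell's nuclear to cytoplasmic ratio, which largely cancels even fading. Stop when either compartment nears background or cells look stressed, and treat the results as preliminary, since light damage can itself alter transport.

Tonight, take one to three slices every five minutes at 2 to 5% laser power. Recover signal by opening the pinhole or binning, and use hardware autofocus if available.

First, run the whole night's number of exposures quickly on a spare field, aiming for under 10% fading. If it fades more, cut the power or time points again. Also image one field per well only at the start and end, to check that illumination isn't changing the ratio.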